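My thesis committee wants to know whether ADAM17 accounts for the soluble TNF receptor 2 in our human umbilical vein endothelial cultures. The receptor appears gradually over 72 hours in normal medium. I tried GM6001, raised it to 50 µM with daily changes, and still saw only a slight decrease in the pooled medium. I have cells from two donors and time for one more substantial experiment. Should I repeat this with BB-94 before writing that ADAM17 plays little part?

Spend the time on stable ADAM17 knockdown, with a TIMP comparison beside it. Another weak drug response would leave your question open. Both GM6001 and BB-94 can spare most of the constitutive shedding in a multi-day culture, even at high, refreshed doses and even when ADAM17 is needed. Nobody knows why, and the evidence is too narrow to predict your cells' behavior.

First, introduce two different lentiviral ADAM17 shRNAs into separate cultures from each donor. Carry non-targeting, empty-vector and untransduced controls. Start at one infectious unit per cell with magnetic assistance. After 48 hours, select transduced cultures for 48 hours in puromycin, using a kill curve to adjust from about 1.2 µg/ml. Rest them for another 48 hours.

Next, supply fresh medium and collect it at 72 hours. Verify depletion by western blot at both time points, remembering that unrelated bands may flank ADAM17. Measure the receptor in the medium, because lysates and surface staining can miss a change in shedding. Correct for cell number and express the decrease as 1 − (knockdown ÷ non-targeting). Obtain at least three biological replicates, covering both donors.

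Meanwhile, give parallel cultures adenovirus expressing TIMP-1, TIMP-2 or TIMP-3, or empty virus. ADAM17-dependent release should respond only to TIMP-3, although that pattern is not unique to ADAM17. Titrate the dose while following caspase-3 activity. A few hundred infectious units per cell of TIMP-3 virus can trigger apoptosis in some primary cells, especially after ADAM17 depletion.

Finally, let the knockdown determine what you write. If both hairpins decrease release, report ADAM17 dependence despite GM6001, without claiming direct cleavage. Write that it plays little part only if depletion is strong, release is unchanged and your confidence interval excludes a meaningful decrease. No response to active TIMP-3 would reinforce that statement. If depletion is poor or the hairpins disagree, tell the committee that the result is inconclusive.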